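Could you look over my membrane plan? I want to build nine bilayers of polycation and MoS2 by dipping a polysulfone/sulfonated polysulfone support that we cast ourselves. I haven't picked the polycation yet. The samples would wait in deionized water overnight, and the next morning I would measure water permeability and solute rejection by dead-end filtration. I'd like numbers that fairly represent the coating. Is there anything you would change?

Add a short oven step before the overnight soak. Left wet throughout, these coatings can partly lift off that support and float away, despite the opposite charges. A brief drying largely stops this, at the price of some flow.

For the polycation, choose reduced graphene oxide functionalized with poly(diallyldimethylammonium chloride). Expect it to give up around 20% of its permeability, about half the penalty of the free polymer. After your final rinse, dry the samples at 60 °C for 10 minutes without fully dehydrating the support, then put them in their water.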